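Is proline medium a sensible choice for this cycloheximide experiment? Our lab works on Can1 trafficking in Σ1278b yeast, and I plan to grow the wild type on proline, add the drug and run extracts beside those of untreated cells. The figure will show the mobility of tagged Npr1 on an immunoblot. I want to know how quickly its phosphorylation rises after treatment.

Yes, keep the proline. It becomes a poor choice when you use deletion strains to look for the Bul1/2 route of cycloheximide-induced Can1 endocytosis, because that requirement holds on ammonium and, on limited evidence, disappears on proline. You are measuring Npr1 phosphorylation, for which proline and its low starting TORC1 activity are well suited. Add 50 µg/mL cycloheximide, collect your time points, and read slower migration as increased phosphorylation. Run the experiment as planned, with one extra culture given 200 ng/mL rapamycin 15 minutes after cycloheximide to suppress the shift.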